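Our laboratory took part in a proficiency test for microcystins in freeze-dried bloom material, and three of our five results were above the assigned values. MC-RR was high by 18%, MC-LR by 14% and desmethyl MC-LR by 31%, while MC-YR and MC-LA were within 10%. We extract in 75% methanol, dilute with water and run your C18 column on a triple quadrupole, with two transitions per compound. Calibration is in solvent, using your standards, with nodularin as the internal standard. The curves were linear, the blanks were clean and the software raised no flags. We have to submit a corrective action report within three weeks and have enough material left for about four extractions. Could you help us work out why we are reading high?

The likeliest cause is matrix suppression of nodularin. With solvent calibration, any congener suppressed less than the internal standard reads high, without raising flags. Desmethyl MC-LR may also include a co-eluting isomer.

Start with your existing data. Compare nodularin areas in samples and calibrants, and recalculate without the internal standard. A drop of around 15% would explain much of the bias. Also check your z-scores, since 14% and 18% may be satisfactory, and confirm the provider's moisture basis and desmethyl definition.

Next, use retained extract, or one new extraction, for fivefold and tenfold dilutions with nodularin held at the usual final concentration, plus standard additions. If results fall towards the assigned values, adopt dilution or standard addition, ideally with isotope-labelled internal standards.

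If desmethyl MC-LR stays high, run a shallower gradient and monitor 981.5 to 199.1 alongside 213.1. These favour [Dha7]MC-LR and [D-Asp3]MC-LR respectively, while both give 135.1. Where MC-LR dominates, isomers lacking an Adda backbone methyl may also hide under [D-Asp3]MC-LR, sharing both 135.1 and 213.1. Their usual abundance is uncertain, so check by quantifying on 539.3 and 375.2, which they lack. Two matching, lower results suggest hidden isomers. Report the isomers separately or summed, as the scheme specifies.

If dilution and standard addition change nothing, compare your calibrants with fresh, independent certified standards, because weak working solutions also give high results. Send us the lot numbers if they disagree.

Save two extractions to verify the fix and one as a reserve. Your report can then show the cause, results before and after correction, and any effect on earlier samples.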